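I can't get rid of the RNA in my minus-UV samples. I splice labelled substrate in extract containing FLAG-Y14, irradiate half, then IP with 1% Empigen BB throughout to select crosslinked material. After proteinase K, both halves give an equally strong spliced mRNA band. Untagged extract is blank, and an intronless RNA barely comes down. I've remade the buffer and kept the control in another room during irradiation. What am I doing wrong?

Your IP is working as a native pulldown, because the assembled EJC survives 1% Empigen. With ATP, eIF4A3 closes around the RNA and MAGOH and Y14 lock it shut, so spliced mRNA comes down without any crosslink, and after proteinase K you can't tell covalent from noncovalent binding. Your blank untagged control and weak intronless signal both point to real EJC binding, rather than sticky beads or stray UV.

There is a second catch: eIF4A3 holds the RNA, while Y14 sits on the complex with MAGOH. Y14 is therefore a poor crosslinking target, and proper denaturation may remove the signal from both halves.

If you need to test direct RNA contact, here is what I'd do next:

1. Run FLAG-eIF4A3 alongside FLAG-Y14, each with and without UV. Irradiate at 254 nm in shallow, uncovered drops on ice, starting around 0.4 J/cm².
2. Save an aliquot for your usual IP. Bring the rest to 1% SDS and 5 mM DTT, and heat at 80°C for 5 minutes to break up the complex.
3. Dilute at least tenfold into buffer containing 1% Triton X-100 or NP-40, so the antibody survives. Bind, then include two washes with 1 M NaCl.
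4. Check bait recovery by western, and expose the RNA gel for longer, since usually only a few percent or less crosslinks.

If the minus-UV band disappears after denaturation, that confirms it was noncovalent. A UV-dependent band with eIF4A3 but not Y14 would be a sensible result.

If background persists, digest with RNase and run the IP on SDS-PAGE without proteinase K, looking for a UV-dependent labelled protein at the bait's size. This needs label within the footprint, about 20 to 24 nt upstream of the junction. Alternatively, use His-tagged bait on nickel beads in 6 M guanidine.

If you only need to know whether Y14 is in a deposited EJC, skip the UV and keep the Empigen. It removes looser associations, so your current IP already shows stable assembly on spliced mRNA.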